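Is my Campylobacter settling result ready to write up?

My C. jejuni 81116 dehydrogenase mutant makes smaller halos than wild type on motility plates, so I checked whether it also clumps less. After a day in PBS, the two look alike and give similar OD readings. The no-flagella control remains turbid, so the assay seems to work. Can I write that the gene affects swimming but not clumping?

Not yet, because your answer may depend on the PBS. Cells with a partial flagellar defect can clump as well as wild type in it, and a no-flagella control cannot tell you whether the assay resolves anything that subtle.

Redo it in Mueller-Hinton broth plus 0.002% Tween-20. Don't omit the Tween, as broth alone can miss the difference too. For each strain, use three glass tubes with 5 mL of cells at OD600 1.0 and 10 µL of 1% Tween-20. Pipette off the upper 1 mL for a baseline, leave the tubes alone at room temperature, and read the upper 1 mL after 24 hours. Your score is 100 × (baseline − later reading) / baseline. A 48-hour reading is a useful extra, but the gap may have closed by then.

This tip rests on little evidence, so compare PBS and plain broth side by side with it and publish all the results. Use independent clones if you have them, and seek confirmation from complementation and electron microscopy.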